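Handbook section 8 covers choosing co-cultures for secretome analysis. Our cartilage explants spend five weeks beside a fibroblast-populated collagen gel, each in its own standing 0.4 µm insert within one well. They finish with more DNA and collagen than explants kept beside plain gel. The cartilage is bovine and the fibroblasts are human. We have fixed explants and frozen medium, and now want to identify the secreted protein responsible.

Verify separation before ordering proteomics. Fibroblasts can reach a neighboring insert within about three weeks, adding their own DNA and collagen. The evidence is qualitative and other labs' results are mixed, so check our system as follows.

1. Stain explant sections, including surface layers, for a human-specific nuclear marker. Use source gel and unexposed cartilage as positive and negative controls. This step matters most, because neither shape nor collagen I reveals a cell's origin.
2. In the next run, pair source gels with empty inserts too, and inspect floors, walls and explants weekly. Cells in a blank prove crossover, but clean blanks cannot clear wells containing cartilage.
3. Photograph explants before rinsing, which could remove evidence. Stain both membrane faces and the floor for nuclei.
4. Report the fraction of affected wells, and recalculate the gain without them. If any are affected, try hanging inserts and recheck.
5. Test filtered conditioned medium. A reproduced gain justifies the protein search, although failure could reflect unstable factors or two-way signaling.

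Until separation is verified, record that contact was not excluded.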